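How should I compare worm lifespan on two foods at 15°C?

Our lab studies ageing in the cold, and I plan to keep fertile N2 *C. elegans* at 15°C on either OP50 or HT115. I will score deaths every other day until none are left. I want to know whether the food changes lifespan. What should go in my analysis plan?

Best answer: Check when the curves separate first. At 25°C, HT115 adds roughly 15% to mean lifespan, mainly by reducing early deaths, and logrank can miss that. Whether this carries over to 15°C needs checking, so pilot 70–80 worms per food in parallel and overlay the Kaplan-Meier curves. In the subsequent trial, report both logrank and the early-weighted generalized Wilcoxon test, and judge size from a confidence interval for the mean difference. Prespecify Wilcoxon as primary if the pilot shows an early gap that has mostly closed or reversed by 75% mortality. Otherwise, keep logrank.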